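**Testing under demand**

Whatever is needed only on demand will seem unnecessary in a test that makes no demand.

In sensory neurons, a peptide that frees a sodium channel from its anchor appears to do nothing at rest. Once the neurons are sensitized, it lowers sodium conductance, probably because extra channels reach the surface and need anchoring to remain there.

Similarly, certain intestinal T cells make almost no interferon-γ, an immune messenger, under standard stimulation. Three hours of priming with the cytokine IL-23 reveals that they can. The mechanisms differ, but each simpler test omits the circumstance in which the property counts.

**Worked case**

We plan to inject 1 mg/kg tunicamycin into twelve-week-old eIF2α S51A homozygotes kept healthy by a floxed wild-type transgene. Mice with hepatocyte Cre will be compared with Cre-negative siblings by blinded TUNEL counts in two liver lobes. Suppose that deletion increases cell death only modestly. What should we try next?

The siblings' good health, like the resting neuron's current, is an observation made without load. Tunicamycin corresponds to sensitization or priming, and can uncover a shortfall in the rescue. Injured controls would then narrow the gap and make phosphorylation seem a minor defence. Unlike the earlier cases, this experiment already includes its challenge, so it is the reference that needs changing.

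Rescued homozygotes can die at this normally sublethal dose, probably because a ninefold abundance of mRNA provides only about 1.4-fold protein. Regard them as possibly having partial loss of function. Repeat with heterozygous carrier littermates, with and without Cre, taking the Cre-negative heterozygotes as controls. Apply humane endpoints, collect by 24 hours, and compare TUNEL, serum ALT and CHOP induction across all four genotypes.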